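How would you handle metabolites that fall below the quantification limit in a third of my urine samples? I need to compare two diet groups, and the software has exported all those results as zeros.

Treat those zeros as left-censored values, meaning somewhere below the limit. I'd compare diets using Tobit regression on log concentration, which gives a ratio of geometric means and copes well with a third censored. In R, use survreg with a Gaussian distribution and left censoring.

First, check that none of the zeros are failed injections or missed integrations, then replace them with the limit and flag them as censored. For spot urines, include log creatinine as a covariate to account for dilution.

Avoid dropping these samples or substituting half the limit, since both can bias the comparison. If your groups are small, a Mann-Whitney test with censored values tied lowest works, provided they share one limit and aren't creatinine-normalised. Report the percentage censored in each group too.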